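A yeast biologist would naturally assume that a buffer does nothing except hold the pH. Yet at neutral pH, even moderately strong citrate-phosphate leaves cultures idling for a long time before they grow. The reason is unknown, and the delay shows up clearly only against a culture with less buffer.

Microscopists expect as little from iodixanol, which they add to gels to match the refractive index of cells. Mixed into collagen, it stops fibrils from assembling, well below the concentration that the optics require, and the gel never sets. In both cases, something added in bulk for a supporting job holds back the process itself.

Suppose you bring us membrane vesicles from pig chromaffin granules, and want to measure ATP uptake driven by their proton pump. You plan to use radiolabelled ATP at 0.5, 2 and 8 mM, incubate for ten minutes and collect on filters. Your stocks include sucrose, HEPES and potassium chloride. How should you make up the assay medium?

Any single recipe would surround a changing substrate with a fixed, plentiful salt, and at such concentrations even weak interactions count. Chloride is your counterpart to the buffer and the iodixanol. Unlike iodixanol, though, it shouldn't simply be left out, because a little stimulates uptake.

In bovine vesicles, uptake rises and then falls with chloride, and the peak moves upward with ATP, for unknown reasons. We suspect the same of pig vesicles. If so, a medium suited to 8 mM ATP would suppress your 0.5 mM samples and exaggerate the dependence on substrate.

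We therefore ask you to test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride at each ATP level, balancing with acetate and subtracting bafilomycin blanks. Check any decline with the voltage probe oxonol V, since bovine uptake collapses while most of the potential signal remains. Avoid sulfate, phosphate and phosphoenolpyruvate, all inhibitors of bovine uptake. Use magnesium acetate, and regenerate ATP with creatine phosphate and creatine kinase.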